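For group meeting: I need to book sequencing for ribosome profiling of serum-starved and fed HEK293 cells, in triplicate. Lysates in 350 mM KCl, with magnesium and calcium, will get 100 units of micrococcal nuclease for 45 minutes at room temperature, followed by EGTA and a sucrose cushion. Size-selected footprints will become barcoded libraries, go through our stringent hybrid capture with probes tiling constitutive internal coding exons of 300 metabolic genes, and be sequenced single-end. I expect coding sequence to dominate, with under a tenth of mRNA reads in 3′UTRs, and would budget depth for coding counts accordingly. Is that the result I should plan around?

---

Could this digestion yield many 3′UTR fragments? I think it could. Micrococcal nuclease has a sequence preference, and it can leave structured or protein-bound RNA intact. Some of those complexes may pass through the cushion. Their fragments can be the same size as ribosome footprints. High salt does not guarantee their removal. So I would hesitate to promise under a tenth in an unselected library.

But is that the library you will sequence? No. You first capture it with probes against constitutive internal coding exons. A fragment from a 3′UTR has no matching probe and should wash away.

Could UTR sequence ride along with a captured coding fragment? That happens with long inserts. Yours are only about 30 nucleotides long. Internal exons also leave out the usual stop codon region, so very few inserts should span both. Could off-target binding bring UTRs back? Some will occur, including through adapter sequences. With stringent capture, I expect it to be a small share of mRNA reads.

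Does starvation change the argument? It may reduce translation and alter the background before capture. It does not change which sequences the probes recognise. Residual ribosomal RNA could consume some reads, but that is an ordinary allowance and lies outside your mRNA fraction.

What would the low UTR share mean? It would mainly show that capture worked. It would not independently show that every coding read came from a translating ribosome. That distinction does not alter the booking.

Yes, I would plan around coding sequence dominating, with under a tenth of mRNA reads in 3′UTRs. I am quite confident of that. Book the depth for coding counts as you intended.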